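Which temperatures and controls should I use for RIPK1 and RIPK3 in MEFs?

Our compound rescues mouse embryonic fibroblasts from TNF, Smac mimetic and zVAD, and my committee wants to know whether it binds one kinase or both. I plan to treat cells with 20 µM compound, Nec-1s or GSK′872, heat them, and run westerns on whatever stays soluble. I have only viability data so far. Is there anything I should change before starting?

Move the RIPK3 question to purified mouse kinase domain, and keep the westerns for RIPK1. Nec-1s should stabilize RIPK1 after a one-hour treatment and three minutes at 44–52 °C. However, expect GSK′872 to look like DMSO on your RIPK3 blot, even at 20 µM. Since a known binder looks negative there, yours could too.

GSK′872 does respond with recombinant protein. Mix 6–12 µg with SYPRO Orange in 25 µl and ramp from 25 to 80 °C at 1 °C per minute. Include DMSO, 30 µM GSK′872 and a threefold series of your compound down from 30 µM. Trim the traces after their peaks, fit Boltzmann midpoints and subtract the DMSO value.

Confirm by ADP detection (10 nM RIPK3, 10 µM ATP, four hours), with 1 µM GSK′872 setting full inhibition. Two negatives with working controls mean your compound probably misses the kinase domain.

The absent cellular shift is unexplained and documented in only a few cell types. To check your MEFs, start at 49–57 °C and follow up any shift that repeats.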